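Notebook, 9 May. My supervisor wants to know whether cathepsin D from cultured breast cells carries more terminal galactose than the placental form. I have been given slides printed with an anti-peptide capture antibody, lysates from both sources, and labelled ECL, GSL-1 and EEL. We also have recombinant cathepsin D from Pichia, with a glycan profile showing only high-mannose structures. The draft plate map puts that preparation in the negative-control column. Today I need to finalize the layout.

I cannot label that column negative until I have measured it. These three lectins can bind yeast protein with only high-mannose glycans, and its ECL and GSL-1 signals can exceed those of galactosylated material. A cutoff based on it could erase my positives. This does not appear consistently across labs, so I will check it against buffer-only spots for each lectin.

I need columns for digested and mock-digested samples. I will use β1-4-galactosidase for ECL, α-galactosidase plus α-N-acetylgalactosaminidase for GSL-1, and PNGase F for EEL if its ligands are N-linked. I will verify removal independently, check equal capture by antibody, and compare dilutions below saturation.

Each cutoff will be the mean of digested replicates plus three standard deviations, once I have investigated any high residual signal. Positives must clear it and drop with digestion.

Lysosomal proteins are often mannose-rich, so my unknowns could mislead me too. I will add microvirin throughout and require galactosidase sensitivity or mass spectrometry before assigning galactose. Loss after PNGase F alone will not establish it.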